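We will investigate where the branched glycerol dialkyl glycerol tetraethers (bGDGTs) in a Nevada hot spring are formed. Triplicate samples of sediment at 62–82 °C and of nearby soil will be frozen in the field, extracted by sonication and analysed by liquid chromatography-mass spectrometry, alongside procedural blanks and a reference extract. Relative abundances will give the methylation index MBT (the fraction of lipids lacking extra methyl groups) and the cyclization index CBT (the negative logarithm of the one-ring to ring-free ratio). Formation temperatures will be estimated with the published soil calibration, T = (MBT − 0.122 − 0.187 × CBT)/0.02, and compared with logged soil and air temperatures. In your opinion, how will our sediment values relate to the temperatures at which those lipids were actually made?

At face value, lipids made in the spring should return 62–82 °C, and cooler estimates should indicate soil input.

However, the calibration describes ordinary soils and may not extend that far. MBT cannot exceed 1, so with CBT at zero the equation tops out near 44 °C. Reaching even 62 °C requires CBT near −1.9, meaning roughly ninety times more one-ring than ring-free lipid, which is implausible.

Your values will therefore underestimate the formation temperature of any spring-made lipids, probably by tens of degrees, and could falsely suggest a soil origin. Judge their source instead by comparing concentrations, distributions and intact polar lipids between sediment and soil.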